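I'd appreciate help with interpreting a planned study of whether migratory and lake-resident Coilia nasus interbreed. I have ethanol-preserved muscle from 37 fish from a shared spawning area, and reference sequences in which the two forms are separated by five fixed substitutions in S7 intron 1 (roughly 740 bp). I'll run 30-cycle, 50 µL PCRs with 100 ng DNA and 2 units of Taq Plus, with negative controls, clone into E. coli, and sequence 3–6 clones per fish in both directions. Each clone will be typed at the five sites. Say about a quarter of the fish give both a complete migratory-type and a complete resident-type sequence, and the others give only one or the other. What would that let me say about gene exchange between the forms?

Your inference rests on the two sequences being alleles inherited from different forms. PCR template switching could shuffle the five sites, but it needs both types present already, and polymerase error would almost never recreate all five. Neither explains your result. Duplicated loci or shared ancestral variation could, but should also put both types in the reference populations, so they are unlikely if those were reasonably sampled.

Clone sampling works in the opposite direction. With equal amplification, you would miss one allele in 25% of heterozygotes with three clones and about 3% with six. That makes your quarter a modest underestimate without undermining the positives.

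With clean negative controls, you could say that about nine of the 37 fish carry ancestry from both forms, which is good evidence that they interbreed or have done so. Direct sequencing of a fresh PCR should confirm this with double peaks at the five sites, provided indels do not obscure them. One locus cannot distinguish first-generation hybrids from later descendants, and single-type fish are not necessarily pure. To establish the rate, direction or recency of gene flow, you would need several unlinked markers.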